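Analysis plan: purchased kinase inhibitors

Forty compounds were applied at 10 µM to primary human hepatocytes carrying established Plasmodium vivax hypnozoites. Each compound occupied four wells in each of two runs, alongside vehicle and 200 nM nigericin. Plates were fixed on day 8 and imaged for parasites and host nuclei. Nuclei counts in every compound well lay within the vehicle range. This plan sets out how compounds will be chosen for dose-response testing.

A hypnozoite count falls only when parasites are cleared, which appears to require healthy hepatocytes. Host-toxic doses can therefore hide activity, and wells losing about 20% or more of their nuclei would need retesting at lower doses. Here, nuclei were preserved across all replicates, so we will read the counts as usual. We will calculate inhibition as 100 × (vehicle − test)/(vehicle − nigericin) and advance compounds exceeding 75%. The remainder will be recorded as not meeting the day 8 hit threshold at 10 µM, without further dilution.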